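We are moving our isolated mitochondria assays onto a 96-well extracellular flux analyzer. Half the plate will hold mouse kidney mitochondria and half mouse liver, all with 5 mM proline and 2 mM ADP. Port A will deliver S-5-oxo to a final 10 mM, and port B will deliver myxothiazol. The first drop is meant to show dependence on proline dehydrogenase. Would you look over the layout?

Load port A with tetrahydro-2-furoic acid (THFA), giving final concentrations of 2, 5 and 10 mM in separate wells for each organ. THFA inhibits proline respiration in both tissues. Your planned injection should lower liver rates but barely move kidney rates, making those wells look falsely independent of the enzyme, and changing instruments won't cure that.

Include vehicle wells, and keep proline identical across the plate because it competes with THFA. Retain S-5-oxo only as a side comparison, with liver as its positive control. Judge dependence from the THFA dose response.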